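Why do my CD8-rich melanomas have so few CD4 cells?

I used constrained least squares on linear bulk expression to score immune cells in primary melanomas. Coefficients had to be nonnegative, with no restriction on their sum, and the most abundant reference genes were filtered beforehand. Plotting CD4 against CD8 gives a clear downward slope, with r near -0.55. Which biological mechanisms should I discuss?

The fit itself may create that slope. Reference filtering misses genes hugely overexpressed in melanomas, whose squared residuals can make similar cell types trade signal. Take the top-expressed signature gene from every melanoma, remove the whole collection from both matrices, and rerun. Keep doing this until r > -0.3, then use those scores. Fall back on total T cells only if this fails or strips out the distinguishing markers. The resulting correlation is selected by a heuristic and validates nothing, so seek subset staining before discussing mechanisms. If staining confirms the inverse relationship, keep it.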